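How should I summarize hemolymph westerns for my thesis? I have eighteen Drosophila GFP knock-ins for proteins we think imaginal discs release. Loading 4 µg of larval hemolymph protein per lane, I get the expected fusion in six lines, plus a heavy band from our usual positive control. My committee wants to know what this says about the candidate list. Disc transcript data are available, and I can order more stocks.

Order comparable GFP knock-ins for at least five proteins already proven to circulate, and count how many your protocol finds. Cover the sizes, processing and abundances expected among your candidates, including scarce proteins. A heavy control band shows only that the western ran properly, while half or more of real hemolymph proteins may escape it through lost tags, impaired secretion or background.

Use the same 4 µg load. For every line, require a repeatable band of fusion size that is missing from untagged larvae and exceeds leakage from an intracellular GFP stock. Never discard a blank control, because those blanks are the measurement. If all are blank, troubleshoot.

With k of n detected, your miss rate is 1 − k/n, and eighteen true candidates would give about 18k/n bands. Tell your committee how six compares, noting that a small panel is imprecise. A similar number is consistent with a good list, though it confirms none of the other twelve. A large shortfall suggests wrong candidates or easier controls.

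Don't attribute blanks to low transcription without testing that association, or reject a candidate because it stayed blank despite abundant RNA.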